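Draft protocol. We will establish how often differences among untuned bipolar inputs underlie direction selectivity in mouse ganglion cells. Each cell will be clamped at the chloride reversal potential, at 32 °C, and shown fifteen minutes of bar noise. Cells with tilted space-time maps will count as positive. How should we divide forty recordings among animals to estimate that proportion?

Comments. Contamination by inhibitory current is the usual worry, but your holding potential largely deals with it.

More consequential is that each cell is classified from a total of many contributions. Whatever distinguishes a few contributors fades when the rest are added in. Thawed cartilage microtissues can lose their surface cells, probably through an abrupt fall in protein osmotic pressure, yet score well for viability because the living interior dominates the count.

Here every bar excites many overlapping inputs, and the electrode adds them up. A timing gradient survives as tilt, but individual field shapes are lost. Your proportion could come out too low, however the animals are allocated.

In models, inputs with identical kinetics generate nearly as much selectivity through field size, orientation or surround, without distinctively marking the postsynaptic map. Build the replication around mapping the inputs themselves:

1. Find each cell's preferred direction, then image glutamate release in small dendritic regions.
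2. Show 20 µm bars perpendicular to that axis, then at other orientations, until split-half estimates agree.
3. Extract each input's kinetics, center width, elongation and surround.
4. Regress these against position along the axis, grouping by cell and animal, and use pilot variation at those levels to allocate the recordings.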